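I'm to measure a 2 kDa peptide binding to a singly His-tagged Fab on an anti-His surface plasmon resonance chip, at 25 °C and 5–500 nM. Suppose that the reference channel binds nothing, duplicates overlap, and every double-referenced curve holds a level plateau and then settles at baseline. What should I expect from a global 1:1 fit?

I'll be weighing something light on a heavy, reversibly held layer, and shedding would change the surface mid-measurement. It reminds me of cultured producer cells that yield less after rinsing, probably because the sheet loosens.

To fool double referencing, Fab must leave faster in sample cycles than in blanks. Antigen binding can apparently cause this, inflating the fitted off-rate and calling for separate fits with shortened association and a free dissociation offset. But that loss shows as downturns or negative tails growing with concentration. My supposed curves have neither, although losing just 1% of the Fab would cancel about a quarter of the maximum peptide signal.

So I expect ordinary global fitting to serve. I'll keep both phases whole, share ka and kd across concentrations, let dissociation decay to zero, and report KD = kd/ka.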